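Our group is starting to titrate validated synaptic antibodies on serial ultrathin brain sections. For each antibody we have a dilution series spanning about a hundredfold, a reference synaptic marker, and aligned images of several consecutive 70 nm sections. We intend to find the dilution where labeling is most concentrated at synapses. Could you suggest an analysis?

Base the dilution on how many synapses you detect per unit volume. With the processing below, the fraction of puncta at synapses usually has no meaningful peak, because labeling disappears from synapses and elsewhere at similar rates. Your dilute end may look just as specific while finding only an eighth to a half as many synapses.

1. Standardize each channel as z = (intensity − image mean)/image SD, then apply the standard normal cumulative distribution to obtain probabilities.
2. Multiply these across 0.2 × 0.2 µm, requiring signal in two successive sections.
3. Combine candidate and reference within 0.2 µm for colocalized markers or 0.6 µm for adjacent ones.
4. Start with a threshold of 0.9, verify it visually, and use one value throughout.
5. Divide detected synapses by volume for density, and by candidate puncta for fraction.
6. Stop diluting before density declines, unless fraction improves substantially. Use fraction chiefly to compare antibodies sharing a target.

Only a few mouse cortex series support this behavior, so examine your own curves and repeat any small hump before trusting it.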